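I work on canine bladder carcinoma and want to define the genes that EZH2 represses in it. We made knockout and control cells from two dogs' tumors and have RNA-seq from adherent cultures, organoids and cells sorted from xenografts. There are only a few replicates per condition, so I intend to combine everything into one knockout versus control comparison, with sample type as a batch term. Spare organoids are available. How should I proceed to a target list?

Estimate the knockout effect separately in adherent cultures, organoids and xenografts. Fit expression ~ dog + system + genotype + system:genotype, and extract the three contrasts. A batch term alone assumes one shared response, so opposing effects can cancel and a strong adherent effect can pass as general.

That risk is real in mouse lung adenocarcinoma, where Ezh2 loss activates Hox genes only in monolayers. Tumoroids preserve H3K27me3 at those promoters and induce lineage genes that lose it. Dog bladder may differ, so tabulate unfiltered HOX counts by system and genotype, marking silent genes as unexpressed. Judge the knockout itself from EZH2 and H3K27me3 blots.

For the target list, select genes with log fold change above 0.5 and FDR below 0.05 in both organoids and xenografts. Use your spare organoids to map H3K27me3, and retain genes whose peaks are gone or reduced at least twofold. Look particularly at urothelial lineage genes. Finally, confirm your favorites by showing that wild-type EZH2 represses them again and an inactive mutant cannot.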